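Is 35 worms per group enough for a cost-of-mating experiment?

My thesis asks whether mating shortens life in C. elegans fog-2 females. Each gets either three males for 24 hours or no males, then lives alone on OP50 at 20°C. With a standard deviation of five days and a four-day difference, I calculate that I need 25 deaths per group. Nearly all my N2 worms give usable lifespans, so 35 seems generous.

Your target is right, since 16 × (5 / 4)² = 25, but 35 females may give only about 15 age-related deaths. N2 is a poor guide to losses in this strain.

Be ready for more than half your virgins to rupture through the vulva, with hardly any drying on the plastic. Mated females seldom rupture, but about half end up with larvae hatching inside them. One day's sperm can outlast their ability to lay eggs properly.

Assume that 40–45% remain. Using the lower figure, you need 25 / 0.40, or 63 per group. For extra safety, use 0.33 and start 76. Those must be successfully mated animals in the mated arm, so with around 30% failures, set up 90 pairings to get 63.

Not every lab sees these rates. Check yours with a full-lifespan pilot, deciding beforehand what counts as rupture and dating every loss.

In your thesis, list exclusions by cause and group, explain that retained lifespans apply only to animals spared both fates, and add an analysis counting both as deaths.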